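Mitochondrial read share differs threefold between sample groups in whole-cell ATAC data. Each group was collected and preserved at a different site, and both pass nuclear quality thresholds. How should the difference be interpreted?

Treat it as a probable handling effect. Because group and site are completely confounded, these data alone can't establish a biological difference. Processing delay, freezing and fixation all affect how much mtDNA is retained and tagmented, even when nuclear quality is good.

I'd check the following, in order:

1. Compare site records for time to preservation, freezing medium, viability, and fixation and lysis conditions. If read share tracks one of these within a site, that's the step to standardize. On DNBelab C4, formaldehyde can give a severalfold lower mitochondrial share than cold absolute methanol, possibly because crosslinks obstruct PCR in the droplets, so favor methanol there. That may not hold on other platforms, so if the sites used different fixatives, test both on a split sample.

2. Examine unique mitochondrial and nuclear fragments per cell separately, using one pipeline and matched depth. A higher share can simply reflect lower nuclear yield.

3. Compare within cell types, using donors as replicates. A gap that disappears points to cell composition, while a similar shift everywhere favors handling. A shift in one population is more interesting, though that population may just be fragile.

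4. Look at empty droplets. Abundant mtDNA there suggests leakage from damaged cells, which live-cell sorting and washing should reduce.

To settle it, collect both groups at one site, or split three to five samples across both preservation protocols. If copy number is the question, measure it by digital PCR against a nuclear gene in fresh, sorted cells.

Meanwhile, report the difference as confounded by site, a caveat that also applies to nuclear accessibility. Before comparing heteroplasmy or clone counts, downsample to equal mitochondrial coverage, because deeper coverage reveals more variants.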